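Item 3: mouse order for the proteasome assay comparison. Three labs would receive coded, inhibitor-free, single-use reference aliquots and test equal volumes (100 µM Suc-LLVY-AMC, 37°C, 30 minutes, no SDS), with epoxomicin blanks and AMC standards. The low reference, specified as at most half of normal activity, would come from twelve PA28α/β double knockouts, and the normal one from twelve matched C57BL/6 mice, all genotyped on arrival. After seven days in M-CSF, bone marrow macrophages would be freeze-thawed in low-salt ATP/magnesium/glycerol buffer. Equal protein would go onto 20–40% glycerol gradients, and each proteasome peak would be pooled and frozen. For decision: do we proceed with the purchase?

The three labs will measure epoxomicin-sensitive AMC release from a fixed volume of pooled gradient fractions. For the knockout pool to read at most half of normal, PA28α/β must account for at least half of the activity that reaches the normal tube. Genotyping establishes that the genes are disrupted, but it cannot establish that share.

Several parts of the design are favorable. Low salt helps PA28 stay bound, and omitting SDS avoids artificially opening the 20S gate and masking a difference. Epoxomicin blanks account for other proteases, while AMC standards put the readers on a common scale.

The difficulty is that the knockouts retain both their catalytic cores and the 19S regulator. Your ATP, magnesium and glycerol preserve 26S proteasomes, which cleave this substrate well without PA28, and those will be in the pooled peak. The macrophages also receive no interferon gamma to raise PA28 above its basal level, and some bound activator may dissociate during centrifugation. PA28 can strongly stimulate purified 20S, but it does not follow that removing it halves the activity of this mixture. Labs disagree on how much activity is lost without PA28. The knockout pool could be somewhat lower or nearly normal, and you would find out only after using all twenty-four animals.

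A pilot could settle that, but consider whether the comparison needs the answer. It requires coded, inhibitor-free samples with different activities per volume. Equal protein is loaded onto the gradients, yet the labs test equal volumes, and nothing in the stated specification requires the low sample to have a genetic cause. Diluting the normal pool sets the difference directly and lets you adjust it without more animals.

Do not proceed with the knockout purchase. Order only the C57BL/6 mice needed to supply both references, and make the low one by diluting part of their pool to about one third in matching gradient buffer. Because dilution and freezing can disturb the complexes, assay one thawed trial aliquot of each before dispensing the batch. If the low one exceeds half of normal, dilute further; otherwise, code them and ship.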